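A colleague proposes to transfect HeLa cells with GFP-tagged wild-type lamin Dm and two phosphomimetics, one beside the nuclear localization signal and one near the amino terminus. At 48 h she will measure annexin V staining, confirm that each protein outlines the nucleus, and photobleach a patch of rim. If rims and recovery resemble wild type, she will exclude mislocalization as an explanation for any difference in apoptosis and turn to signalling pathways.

The annexin assay can stay, but these checks cannot exclude a localization defect. For at least one Dm phosphomimetic beside the localization signal, the CaaX farnesylation motif compensates for much of a failure to accumulate in human nuclei. The intact mutant is mainly nuclear, with less efficient rim targeting and cytoplasmic signal in a fifth or more of cells. Without working CaaX it lies predominantly in the cytoplasm, while wild type remains able to reach the nucleus. Its intact form has been described as normally mobile in fly cells, so ordinary recovery would not settle the matter either.

I recommend four changes.

1. Expand to six constructs by adding a CaaX-disabled copy of each protein, wild type included, and run them together in HeLa. This addition matters most. It will expose masking, although it won't distinguish poor import from poor retention.

2. Add a 24 h reading, because losing strongly expressing cells can distort the picture at 48 h. At each time, assess about 200 cells per construct for both rim signal and distribution. Use a threshold of at least 75% of signal to assign a cell as nuclear or cytoplasmic, and count the remainder as mixed.

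3. Bleach rim, nucleoplasm and cytoplasm as separate measurements. Comparing a cytoplasmic mutant with wild type at the rim would confuse location with mobility.

4. Compare equally bright cells, pairing each mutant with the wild type of the same CaaX status, since the disabled motif weakens rim targeting on its own. Where the gap is exclusive to the disabled background or much wider there, report masking by CaaX and keep both forms. Elsewhere, proceed with the intact form.

A revealed defect would be a candidate explanation for apoptosis, to be tested next. She should run the six constructs first, and set mislocalization aside only for a mutant that matches wild type in both backgrounds.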